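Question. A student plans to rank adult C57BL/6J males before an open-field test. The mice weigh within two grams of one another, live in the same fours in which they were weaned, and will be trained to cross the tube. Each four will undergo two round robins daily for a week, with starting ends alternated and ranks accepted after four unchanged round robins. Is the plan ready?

Model answer. An advantage at one end of the tube is covered by alternating the starting ends.

The plan does rely on very short contests, which probably expose dominance more readily than they generate it. When such contests are the animals' only contact, as with singly housed strangers, ranks can stay fluid for a week, and home-cage encounters are advisable first.

These males, though, have shared a cage since weaning. Their relationships have had weeks to develop, and the tube need only reveal them. This is the established use of the test.

The plan can run as written, without staged encounters. Laboratories report varying stability, but the student's acceptance rule already checks it, and each cage that meets the rule can proceed to the open field.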